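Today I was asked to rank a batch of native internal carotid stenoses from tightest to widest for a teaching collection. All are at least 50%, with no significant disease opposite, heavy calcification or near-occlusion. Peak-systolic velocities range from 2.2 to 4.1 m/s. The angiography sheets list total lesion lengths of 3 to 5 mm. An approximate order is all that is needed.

These velocities arise as blood accelerates through a reduced opening. From about 7 mm onward, longer lesions also show faster jets at a given area, and I would then model velocity against length divided by area to avoid overcalling them. Mine are all 5 mm or less, where no length effect is apparent. I'll simply rank by peak-systolic velocity, fastest first, treating close values as ties. The cutoff is approximate and laboratories disagree about the effect, so I'll spot-check my order against the angiograms.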